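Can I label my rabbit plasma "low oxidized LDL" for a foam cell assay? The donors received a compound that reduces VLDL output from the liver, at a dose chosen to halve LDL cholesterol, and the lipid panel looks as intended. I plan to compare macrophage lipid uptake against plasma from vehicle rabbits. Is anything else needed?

That label could claim a depletion that never happened. Total oxidized LDL is roughly LDL concentration times oxidation per particle, so half as many particles, each twice as oxidized, leave it unchanged. Limited mouse evidence suggests this can happen, and rabbits need their own check.

Assay equal volumes of fresh plasma, protected with EDTA and antioxidants, using the oxidized phospholipid antibody E06. Use your label only if the signal per mL drops beyond assay noise and variation among vehicle rabbits. Otherwise, curb oxidation in the donors as well and retest.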